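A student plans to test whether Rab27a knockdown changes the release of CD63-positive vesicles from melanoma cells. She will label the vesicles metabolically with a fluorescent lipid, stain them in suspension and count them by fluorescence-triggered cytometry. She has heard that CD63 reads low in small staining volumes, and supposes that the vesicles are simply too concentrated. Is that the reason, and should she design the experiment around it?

**1. Is her explanation right?**

It is the likely one, but it has not been shown. The effect itself is established for vesicles from at least one melanoma line and one antibody at 10 µg/mL. Staining 1 × 10^7 labelled vesicles in 25 µL instead of 100 µL lowers the CD63-positive percentage about fourfold, without significantly changing CD81 or CD9. Reducing the input to 2.5 × 10^6 in 25 µL raises the percentage. However, both more volume and fewer vesicles also provide more antibody per vesicle, so a shortage of antibody remains possible. She need not settle the cause, since a larger volume at unchanged antibody concentration addresses both.

**2. Could she just titrate in 25 µL and stain equal portions of each harvest?**

No. Going from 10 to 20 µg/mL in that volume gives no significant gain, so she could reach a plateau while missing most of the detectable positives. Equal portions add another risk. If the knockdown releases fewer vesicles, its tubes will have a lower input, which could raise its CD63 percentage and mask part of a real fall in release.

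**3. What should she do?**

She should count the labelled vesicles in each harvest by cytometry, since total particle counts include others. She then stains 1 × 10^7 in 100 µL with 1,000 ng of anti-CD63 for 45 minutes at room temperature, before fixing. Multiplying the positive fraction by the harvest's labelled vesicle count, and dividing by cell number, gives detectable CD63-positive vesicles released per cell.

To learn whether her own clone and line tolerate less, she can split one preparation into triplicates of 1 × 10^7 vesicles in 25 and 100 µL, all at 10 µg/mL, with matched isotypes and identical washes and acquisition dilution. Unless those percentages agree, she should stain both knockdown and control in 100 µL.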